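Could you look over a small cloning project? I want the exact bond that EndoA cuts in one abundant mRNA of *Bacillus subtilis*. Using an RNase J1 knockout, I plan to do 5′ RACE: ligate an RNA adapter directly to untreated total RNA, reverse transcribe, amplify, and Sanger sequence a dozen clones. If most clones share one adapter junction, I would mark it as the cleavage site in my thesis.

Locate the cut by a method that captures 5′-hydroxyls before marking any junction. EndoA leaves a hydroxyl, whereas your ligase needs a monophosphate. In monophosphate sequencing of *B. subtilis* lacking RNase J1, EndoA peaks sit two nucleotides downstream, and sometimes four or more. Your RACE uses the same capture chemistry, so expect that even unanimous clones could mark the wrong bond. The offset depends on downstream bases, which rules out a fixed subtraction.

1. Run your RACE on both the target and the glmS ribozyme, whose known cut also leaves a hydroxyl. Call the first nucleotide after a cut +1, and compare junctions at +1 and +3 for glmS and your EndoA recognition site. A site dominated by +1 needs no correction. An absent product settles nothing, so test expression and cleavage in the next step.

2. If junctions fall at +3 or beyond, run Rend-seq, which is end-enriched RNA sequencing. Fragment for 25 seconds and keep pieces of 15–45 nucleotides. Its cDNA circularization captures the original end without telling you its chemistry. Shifted ends can show up too, so neighboring peaks need not be separate cuts.

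3. Confirm with the upstream fragment, whose 3′ end stays at the cut. Use Rend-seq with T4 polynucleotide kinase dephosphorylation in a strain lacking PNPase, RNase R, RNase PH and YhaM. This strain and your knockout both show EndoA cleavage not seen in wild type, so name the backgrounds in your thesis.

If you can't get Rend-seq, the first thing to try is phosphorylating the RNA before adapter ligation. That remedy is unproven, so require it to restore +1 at glmS before trusting it on your target. With Rend-seq in hand, mark the bond between the upstream fragment's last nucleotide and the adjoining downstream end.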